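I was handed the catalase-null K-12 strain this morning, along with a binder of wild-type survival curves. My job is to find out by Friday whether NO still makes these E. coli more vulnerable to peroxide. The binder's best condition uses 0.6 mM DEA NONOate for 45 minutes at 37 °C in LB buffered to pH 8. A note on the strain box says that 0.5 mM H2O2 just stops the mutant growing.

A quick run at 0.6 mM would probably have me wrongly calling catalase the only target. That dose wins by inhibiting an enzyme this strain lacks. Sensitization through blocked respiration is already maximal near 0.03 mM, and surplus NO protects, so the two could cancel.

I'll cut the donor tenfold to 0.06 mM, pair it with 0.5 mM H2O2, and run 0.15 and 0.6 mM alongside. I'm looking for combined survival below the product of the single-agent surviving fractions. Since gas loss changes NO exposure, I'll also confirm that my low dose stops oxygen consumption.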